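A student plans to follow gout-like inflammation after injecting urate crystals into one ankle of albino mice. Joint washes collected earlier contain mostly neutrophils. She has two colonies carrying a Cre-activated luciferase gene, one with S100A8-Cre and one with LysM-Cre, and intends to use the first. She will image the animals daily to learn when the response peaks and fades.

**1. She should first test both lines for contrast in living mice. Why does this matter most?**

A specific driver is useful only if the site outshines neighboring tissue. In neutrophil-rich uveitis, S100A8-Cre can miss inflammation that LysM-Cre reveals, possibly because skin expresses the reporter. Ankles are covered by skin too. That ranking rests on little evidence and may not extend to joints, so her pilot should decide.

**2. How should she score the pilot?**

With luciferin batch and timing fixed, she should average three exposures and calculate (injected ankle flux − opposite ankle flux) / flux from a fixed patch of distant fur. Background changes daily, so simple brightening from baseline can mislead. A usable line scores above baseline and saline controls and tracks flow cytometry. If she selects LysM-Cre, she must measure the neutrophil share separately, because it also marks monocytes and macrophages.

**3. What if a swollen ankle is no brighter than its partner?**

She should image both joints after dissection, with the skin removed. A difference that emerges only then suggests that overlying tissue concealed the signal.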